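A nearly normal root after six days on rapamycin is easily mistaken for a sign of resistance. Yet the drug can slow Arabidopsis seedlings for a day or two before losing its grip, possibly by precipitating. Marking the root tip daily reveals what final length conceals.

Similarly, inflamed mouse skin sampled a day after the antioxidant tempol suggests that the drug did nothing. A protein damage marker drops within half an hour but then climbs back, perhaps as inflammation replaces the damaged proteins. In both cases, recovery outruns the measurement.

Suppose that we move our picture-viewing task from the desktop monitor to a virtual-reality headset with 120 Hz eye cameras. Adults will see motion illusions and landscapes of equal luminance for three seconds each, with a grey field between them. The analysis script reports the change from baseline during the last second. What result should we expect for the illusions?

This script also looks only after the system has had time to bounce back. Its last second is the day-six root or the next-day skin. On monitors, categories can separate at 350–500 ms, with illusions causing a constriction that starts to lift around one second. If the headset behaves similarly, expect little change or an apparent dilation, with the constriction unreported. That remains a suspicion, since its optics and brightness differ, so keep the opening seconds and check.

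1. Plot complete pilot traces and locate where categories part. Brighter onsets may prolong the shared light response.
2. Make the onset-to-offset mean, corrected for baseline, the primary score.
3. Compare early slopes within wearers, starting with 400–650 ms and adjusting from the pilot.
4. Test low-level explanations with motionless-looking patterns matched for luminance, colour, shapes and contrast, and obtain motion ratings afterwards.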